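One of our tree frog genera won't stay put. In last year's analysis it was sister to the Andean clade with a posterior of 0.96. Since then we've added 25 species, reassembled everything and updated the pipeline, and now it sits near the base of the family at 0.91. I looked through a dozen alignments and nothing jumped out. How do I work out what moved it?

My best bet is the reassembly or pipeline update changing the sequences for that genus, through lost coverage, paralogs or a mixed-up sample. A dozen alignments could easily miss that. Next come the added species, which may have broken up a long branch or shifted the root. It may also never have been well resolved, since 0.96 and 0.91 are hardly decisive if they are ASTRAL posteriors.

The quickest test is to drop the 25 species from the new alignments and rerun, gene trees included. If the genus goes back, sampling moved it, so restore the species in batches and check whichever ones trigger the move. If it doesn't, run the old assemblies through the new pipeline. Getting the old position implicates the reassembly, while getting the new one implicates the pipeline, whose changes you can revert one at a time.

Meanwhile, compare the genus's locus counts, sequence lengths and terminal branch lengths between years. Shorter sequences call for filtering fragments. Longer branches, or old and new sequences that disagree for one specimen, call for checking paralogs, contamination and sample labels.

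If the data are clean, compare quartet support for both placements, using -q and -t 2 in ASTRAL-III. Values near a third on the intervening branches mean there is little signal either way, and I would report the position as unresolved.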